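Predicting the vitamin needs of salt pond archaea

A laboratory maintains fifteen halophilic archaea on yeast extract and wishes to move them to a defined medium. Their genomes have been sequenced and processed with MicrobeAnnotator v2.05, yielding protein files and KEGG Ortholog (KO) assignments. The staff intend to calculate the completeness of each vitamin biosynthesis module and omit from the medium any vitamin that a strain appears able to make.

Before scoring any module, delete every KO that lacks a numeric threshold in the KOfam release used for annotation. MicrobeAnnotator v2.05 reports any match to such a profile, regardless of score or e-value. An unrelated protein can thus fill a pathway gap, and a vitamin the organism needs is left out of its medium.

If a deleted KO is essential to the analysis, score its profile against the sequences from which it was built, and readmit only matches that reach the lowest score. Failing that, report the module as unassessed.

For the remaining profiles, retain matches that meet their thresholds. Then revisit each unassigned protein in unfiltered search output, gathering hits with an e-value of at most 1e-5 and at least half the threshold bit score. Accept a KO only when all the gathered hits agree on it. Compute completeness from each protein's accepted hit with the lowest e-value.

Support for this procedure is computational and comes from bacteria alone. For archaea, confirm each prediction by serial transfer with and without the vitamin.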